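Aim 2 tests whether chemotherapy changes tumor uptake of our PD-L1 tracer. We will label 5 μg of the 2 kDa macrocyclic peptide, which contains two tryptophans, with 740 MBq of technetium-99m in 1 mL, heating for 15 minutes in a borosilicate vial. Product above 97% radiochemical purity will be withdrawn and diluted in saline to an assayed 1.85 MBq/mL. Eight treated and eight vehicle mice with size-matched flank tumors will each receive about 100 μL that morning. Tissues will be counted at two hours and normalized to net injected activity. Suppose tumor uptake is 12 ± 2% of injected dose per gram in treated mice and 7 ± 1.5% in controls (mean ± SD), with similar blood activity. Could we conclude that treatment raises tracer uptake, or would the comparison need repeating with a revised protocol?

The difference is 5 percentage points with a standard error of about 0.9, giving a 95% interval of roughly 3 to 7, so sampling noise is an unlikely explanation. What matters is whether the preparation could create that gap.

Unlabeled peptide competes for PD-L1, but you start with 2.5 nmol and each mouse receives about one four-thousandth of the batch. That is roughly 0.6 pmol, somewhat more after allowing for decay, which is far below a typical blocking dose and alike in both groups.

The same dilution leaves the peptide near 6 nM in plain saline, where a hydrophobic macrocycle can stick to glass and syringe plastic. However, you assay the diluted solution and normalize to net injected activity, so material left on those surfaces is not counted as delivered. Even a substantial loss from the nominal 185 kBq would leave ample counts at two hours.

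The technetium also irradiates its own solution, and tryptophans are vulnerable to radiolytic oxidation, particularly during heating. Purity above 97% is reassuring, although a thin-layer assay could miss oxidized peptide. Still, both groups receive the same preparation that morning, and the roughly 400-fold dilution sharply slows further radiolysis. A shared fraction of damaged tracer would tend to reduce specific uptake in both groups, and would not readily produce an increase confined to treated mice.

Chemotherapy itself can shrink tumors or slow renal clearance, but matched sizes and similar blood activity argue against either explaining a 70% rise. It could also change perfusion or permeability. Those would be mechanisms of increased uptake, so they matter only for the separate claim that PD-L1 expression rose.

You could conclude with high confidence that treatment raises tumor uptake of the tracer at two hours in this model. The comparison would not need repeating.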